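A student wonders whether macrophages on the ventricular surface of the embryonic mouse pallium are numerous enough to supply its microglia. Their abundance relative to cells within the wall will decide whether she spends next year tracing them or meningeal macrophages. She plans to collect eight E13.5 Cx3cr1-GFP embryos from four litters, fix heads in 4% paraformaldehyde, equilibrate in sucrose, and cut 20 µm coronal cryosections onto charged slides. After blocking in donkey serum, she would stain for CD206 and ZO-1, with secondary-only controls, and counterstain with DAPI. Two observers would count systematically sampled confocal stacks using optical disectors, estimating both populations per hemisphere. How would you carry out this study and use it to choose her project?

The comparison depends on recovering both populations equally well. Cells within the wall are held by surrounding tissue, whereas ventricular macrophages rest on its surface, some only loosely. In a thawed cryosection, the lumen offers them little support, and charged glass may not retain them through staining and washing. Selective loss could make a substantial population look sparse. Optical disectors and a second observer cannot recover missing cells, and secondary-only controls would not reveal their absence.

Identification is less worrying. Macrophages may lose CD206 after entering the wall, but GFP should still mark them. ZO-1 defines the apical boundary, and anatomy separates pallial surface cells from those on the choroid plexus. Sections may shrink enough to limit disector depth, although routine thickness measurement addresses that.

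The other substantial risk is treating abundance as supply. A small surface pool that is continually replenished could deliver many cells, which then divide within the wall, while a large pool could remain stationary. By E13.5, earlier entry may already have moved cells from one count to the other. A low ratio could therefore occur even if this route were important. Nor would it establish a meningeal source, since that population is not being tested.

I would keep the embryo collection but make two changes. First, count both populations in fixed, cleared heads with the ventricles unopened, using GFP and anatomical position, and retain some cryosections for marker identification. Selective loss is plausible enough to justify this, although its size is uncertain. Second, base the project choice on a short live-imaging pilot at roughly E12.5 to E13.5, comparing entry across the ventricular and pial surfaces with both kept as intact as possible. She should provisionally trace whichever population shows more entry. I am fairly confident that section counts alone risk dismissing the ventricular route wrongly.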